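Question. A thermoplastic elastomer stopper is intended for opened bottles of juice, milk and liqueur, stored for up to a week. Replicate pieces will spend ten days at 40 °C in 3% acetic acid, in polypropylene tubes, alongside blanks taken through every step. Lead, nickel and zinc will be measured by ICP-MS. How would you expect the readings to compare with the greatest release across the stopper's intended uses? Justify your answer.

Model answer. Stray metal from tubes or reagents is the familiar danger in trace analysis, but the blanks would expose it. What matters more is the assumption that a single test condition sets a ceiling for several kinds of exposure. Harshness belongs to the pairing of a solvent with a substance, so the order of solvents can reverse when either the substance or its surroundings change.

The acid resembles juice, but has little in common with milk or liqueur, and the three metals needn't be present in the same form. I would expect it to give the higher figure for zinc, as it usually does with elastomers. For lead and nickel, the direction can't be predicted from the polymer's name. Their readings could be much too low, and the stopper would then be approved for drinks for which it ought to fail.

It is known from measurement that 3% acetic acid is an unreliable worst case for these materials. Some formulations give up far more lead or nickel to 50% ethanol, and for lead the gap can exceed a hundredfold. Extraction of metal bound in organic additives is a possible reason, but isn't established. I would therefore run fresh pieces in 50% ethanol beside those in acid, at 2 mL per cm² for the full ten days, with separate blanks and quantification limits. For each element, the larger of the two values is the one to compare with its limit.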